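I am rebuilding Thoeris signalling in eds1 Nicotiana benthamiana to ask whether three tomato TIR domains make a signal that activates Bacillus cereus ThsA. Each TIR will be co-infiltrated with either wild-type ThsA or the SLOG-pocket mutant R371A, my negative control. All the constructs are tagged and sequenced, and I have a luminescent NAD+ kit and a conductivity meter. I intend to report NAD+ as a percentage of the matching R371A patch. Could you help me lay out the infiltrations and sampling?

Change your reference first. The SLOG domain appears to restrain ThsA as well as sense its signal, and R371A can drain NAD+ and kill these leaves without any producer. Dividing by that patch could hide real activation.

1. Express R371A alone, beside wild-type ThsA alone, catalytically dead N112A, empty vector and constitutively active SARM1. The comparison with unstimulated wild type matters most. Expect wild type to lower NAD+ mildly and leave the tissue alive.
2. Repeat with an active producer, such as ThsB with part of its BB-loop replaced by glycines, and with that producer's catalytic-glutamate mutant. Wild-type ThsB is silent without phage. Test each tomato TIR and its glutamate mutant in the same way.
3. Start at an Agrobacterium OD600 of 0.4 per construct, making up to 0.8 with empty vector. Dilute any harmful producer until it neither depletes NAD+ nor kills alone, going below 0.01 if necessary.
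4. Measure NAD+ at about 40 hours, follow ion leakage from day three, and score death on days five to six. Partial depletion may never produce death.
5. Blot for the tag and compare variants at similar protein levels. R371A is autoactive if it depletes more NAD+ than wild type without a producer. It is simply signal-blind only if its basal activity is not raised and an active producer adds nothing. If NAD+ is near the kit's floor, lower expression before judging the response.
6. Test the R371A N112A double mutant, which should lose both depletion and death.

Use N112A as your negative control for NADase activity. Your evidence for a tomato signal will be greater depletion when wild-type ThsA is paired with the intact TIR than with its dead counterpart, at a dose where the TIR does nothing alone.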